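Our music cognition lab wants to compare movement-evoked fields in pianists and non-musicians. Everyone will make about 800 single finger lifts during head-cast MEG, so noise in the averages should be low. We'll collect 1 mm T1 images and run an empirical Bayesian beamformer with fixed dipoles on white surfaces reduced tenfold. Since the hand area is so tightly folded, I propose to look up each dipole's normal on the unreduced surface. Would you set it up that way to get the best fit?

I would take the directions from the two cortical boundaries together. For motor evoked fields under your conditions, expect unreduced white-surface normals to fit about as well as the reduced ones. Link vectors, drawn from each white vertex to its pial partner, give a better fit in the great majority of people. They may align better with cortical columns, or perhaps they better represent the net current from a broad piece of cortex.

Generate both surfaces from each T1 with shared vertex numbering. Cut the pial surface to around 30,000 vertices by vertex removal, and let that one selection and its triangulation define the reduced white surface too. This is the crucial step, as separate reductions leave vertices without their partners.

Put each dipole at its white coordinate w, give it the direction (p − w)/‖p − w‖ toward its pial coordinate p, and calculate fresh lead fields. Don't substitute a variational vector field, which also uses both boundaries but is no dependable help on the white surface.

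Use link vectors for pianists and non-musicians alike.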